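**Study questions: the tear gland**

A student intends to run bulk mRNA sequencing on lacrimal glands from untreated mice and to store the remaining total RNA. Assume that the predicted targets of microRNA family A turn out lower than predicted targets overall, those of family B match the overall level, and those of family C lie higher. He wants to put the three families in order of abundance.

**1. Most people would first answer A, B, C. What is wrong with that?**

Placing C last is unsupported. In mouse tissue microarrays, microRNAs with raised targets aren't detectably scarcer than those with unshifted targets. Should sequencing behave alike, which isn't established, that ordering would mislead.

**2. Which family is the best lead?**

Family A is, since lowered targets accompany higher average abundance on mouse and human tissue arrays, excluding heart.

**3. What should he do?**

He should shortlist from lowered TargetScan targets and settle the order by calibrated RT-PCR.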